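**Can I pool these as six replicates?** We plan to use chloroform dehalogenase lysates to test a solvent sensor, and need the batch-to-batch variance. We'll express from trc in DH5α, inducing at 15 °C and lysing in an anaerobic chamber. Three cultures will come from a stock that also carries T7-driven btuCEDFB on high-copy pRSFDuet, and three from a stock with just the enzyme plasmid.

**Best answer.** Uneven oxygen damage during lysis is the usual fear, but your chamber covers that.

My concern is that pooling counts an undriven component as an absent one. Things that are nominally off often keep a little function, which abundance can make substantial. The yeast kinase Cdc5, with its phosphate-gripping residues mutated, barely binds in vitro yet still reaches its chromosomal partner in cells, possibly helped by an intact cleft and multiple docking sites.

DH5α has no T7 polymerase, but background transcription from so many copies of the B12 uptake genes probably supplies useful transporter. Three of your batches should therefore run high, and you would report a systematic difference as poor reproducibility.

Expect that helper to roughly double cobalt loading and activity in DH5α, though the evidence is narrow. Keep trc and DH5α, which can substantially outperform BL21(DE3) even with native uptake alone, and grow all six replicates from the helper stock. Add 1 µM hydroxocobalamin at OD600 0.4–0.6 to each, and calculate your variance from product formed per amount of cells. If you must use both stocks, analyse them as separate groups.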